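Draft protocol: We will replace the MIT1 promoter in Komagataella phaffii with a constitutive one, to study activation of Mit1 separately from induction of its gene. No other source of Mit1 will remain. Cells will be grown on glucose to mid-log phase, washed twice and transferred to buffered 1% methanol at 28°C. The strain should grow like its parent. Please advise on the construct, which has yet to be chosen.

Comments: Removing a gene's induction changes the amount of product as well as its timing. Unless the replacement reaches the level that induction would have achieved, effects of simple shortage get credited to the loss of regulation.

The customary choice, GAP, can lose output on methanol while native MIT1 rises sharply. You could conclude that normal growth requires an inducible gene, when it only requires more activator.

Expect one GAP-driven copy to give low AOX1 and DAS transcripts, slow growth and delayed formaldehyde clearance. Two restore growth, although not the normal response to methanol concentration. This rests on few strains, so establish your own dosage:

1. Construct strains with one, two and three verified GAP-driven copies, and a deletion complemented under the native promoter.
2. Measure MIT1, AOX1, DAS and FLD1 transcripts before transfer and hourly for four hours. Normalize to ACT1 and calibrate to the glucose-grown control.
3. Compare transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol.
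4. Record growth for several days. For formaldehyde, mix supernatant 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards.
5. Adopt the lowest copy number that matches control growth and formaldehyde clearance.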